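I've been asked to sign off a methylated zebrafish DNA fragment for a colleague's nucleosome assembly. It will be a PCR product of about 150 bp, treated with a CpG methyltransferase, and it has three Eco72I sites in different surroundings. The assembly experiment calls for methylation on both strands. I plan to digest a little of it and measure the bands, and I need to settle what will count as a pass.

The routine would be to call everything uncut fully methylated, but that can credit molecules with methyl groups on just one strand. In short duplexes given 1.8 units per pmol for 16 hours at 37 °C, those sites are partly cut, whichever strand is methylated. Unmethylated sites are cut completely and fully methylated ones barely at all. These two extremes also hold for multisite DNA of my length. The hemimethylated response is established only in short duplexes, so I'll start there and check that it transfers.

I need four short synthetic controls for each site's flanks, with methylation on neither strand, top, bottom and both. That makes twelve duplexes. For the length check, I'll also assemble top-methylated and bottom-methylated full-length fragments from synthetic strands.

I'll digest them all beside the sample and untreated PCR product for the same 16 hours. Units per site must match, so 1.8 units per pmol of short control means 5.4 per pmol of three-site fragment.

The short controls go on 20% polyacrylamide with 8 M urea, and the long DNA on a denaturing gel that resolves its products. I'm avoiding native gels because the partial cutting might be nicking, which they would miss.

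After confirming complete digestion of the unmethylated DNA, I'll measure h, the hemimethylated fraction cut, for each site. If long and short controls disagree, I'll use the long ones, taking the less readily cut orientation.

If there are MspJI sites, 0.45 units per pmol gives me a second confirmation of methylation, although it can't vouch for both strands.

Then I'll use the product sizes to work out the sample's cut fraction, C, site by site. With N unmethylated and H hemimethylated, C ≈ N + hH, which puts incomplete methylation between C and C/h. I'll agree a tolerance with my colleague beforehand and sign only if C/h meets it at all three sites.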